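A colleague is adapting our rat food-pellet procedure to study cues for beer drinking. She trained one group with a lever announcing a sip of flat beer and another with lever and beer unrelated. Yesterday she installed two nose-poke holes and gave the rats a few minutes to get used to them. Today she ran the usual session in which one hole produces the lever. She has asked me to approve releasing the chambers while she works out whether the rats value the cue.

Beer contains ethanol, and her schedule was borrowed from food. Food cues commonly support conditioned reinforcement in one session in other laboratories, with no habituation reported. An ethanol cue can look ineffective initially and work only on some subsequent days, perhaps solely in sign-trackers, the rats drawn to the lever during training. Yesterday's familiarization offers no assurance against this, and exploration of new holes remains only a possible explanation.

She should keep the chambers and continue tomorrow, reaching about four daily sessions with the same contingency and no beer. Before opening the poke files, she should classify sign-trackers from training and write down her comparisons, including those rats versus their paired companions.

The quantity to follow is the paired group's excess of active over inactive pokes, less that excess in controls. It belongs in a group-by-hole-by-session analysis, corrected for multiple comparisons, alongside daily plots that would reveal a short-lived preference.

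Findings vary, and the delay is known from just one laboratory. Her extra sessions will help show whether it extends to beer.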